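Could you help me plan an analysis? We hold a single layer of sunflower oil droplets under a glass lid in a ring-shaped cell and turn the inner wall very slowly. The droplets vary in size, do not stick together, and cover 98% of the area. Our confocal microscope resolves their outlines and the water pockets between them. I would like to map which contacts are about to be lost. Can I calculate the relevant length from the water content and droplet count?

Get that length from the images first. The standard calculation, ℓ = 2√((1−φ)/ρ) for area fraction φ and number density ρ, assumes that a contact survives until its two water pockets touch. In crowded, confined layers it can collapse with roughly one pocket width still flat. Slow rotation and non-sticky droplets do not rule this out, so your map could miss contacts on the verge of going.

1. Focus at the droplet equators and measure φ for each recording.
2. Provisionally flag shrinking contacts whose flat length approaches one pocket width.
3. Follow many exchanges, logging flat length, pocket width and the distance between pocket centers.
4. Find where gradual shortening turns into rapid collapse, and use the typical length there as your threshold.
5. Repeat with faster acquisition and slower rotation to see whether it holds.

The starting value is only an order of magnitude from one kind of emulsion, so your cell needs its own calibration. I would skip vertex simulations. At φ = 0.98, a doubled cutoff gives ℓ√ρ ≈ 0.57, well beyond their reliable limit of about 0.3 for mixed sizes.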